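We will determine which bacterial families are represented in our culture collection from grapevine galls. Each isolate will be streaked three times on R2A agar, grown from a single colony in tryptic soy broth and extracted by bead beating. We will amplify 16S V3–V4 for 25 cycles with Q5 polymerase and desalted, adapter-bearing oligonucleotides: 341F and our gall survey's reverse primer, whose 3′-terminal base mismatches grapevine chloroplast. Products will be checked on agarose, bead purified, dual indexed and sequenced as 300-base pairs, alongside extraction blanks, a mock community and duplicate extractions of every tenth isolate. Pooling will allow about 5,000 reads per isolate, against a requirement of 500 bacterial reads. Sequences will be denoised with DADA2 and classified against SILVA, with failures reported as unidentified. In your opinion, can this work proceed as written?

The pairing of Q5 with a primer that discriminates at its last base catches my attention. A proofreading polymerase can remove a mismatched 3′ base well within an extension step, and these oligonucleotides have no stated phosphorothioate protection. I would therefore expect much of the chloroplast exclusion to be lost, though results on this differ between labs. In gall tissue, where plastid templates can greatly outnumber bacterial ones, that could consume most of the reads.

Here, though, the template comes from isolates streaked three times and regrown from single colonies. Plastids do not multiply on agar, so any plant DNA should be diluted to practically nothing beside roughly a hundred million to a billion bacteria per millilitre of broth. With 5,000 reads allotted and 500 needed, nine tenths would have to be lost before an average isolate failed. Primer editing may even help, by rescuing bacteria that share the chloroplast mismatch.

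Next I check the lengths. A V3–V4 product is roughly 460 bases, so paired 300-base reads overlap by about 140, leaving room to trim poor ends and still merge them. That region is generally sufficient for family assignment. Even if filtering removed half the reads and an isolate were underpooled threefold, about 800 would remain. Twenty-five cycles should also suffice, since a nanogram of bacterial DNA holds roughly 200,000 genomes, which would swamp reagent contaminants. Truncated oligonucleotides left by desalting might cost some yield, but should not change an identification.

Some isolates that favour R2A may grow slowly in rich broth, but PCR needs little biomass, and bead beating should open the tougher cells. Any that still fail will show on the gel and be reported as unidentified, so they will not silently disappear. The aim also concerns only the collection, so culturing bias does not undermine it.

I would go ahead as written. I am quite confident that the risk from chloroplast reads is negligible for these purified cultures, and the other margins look comfortable.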